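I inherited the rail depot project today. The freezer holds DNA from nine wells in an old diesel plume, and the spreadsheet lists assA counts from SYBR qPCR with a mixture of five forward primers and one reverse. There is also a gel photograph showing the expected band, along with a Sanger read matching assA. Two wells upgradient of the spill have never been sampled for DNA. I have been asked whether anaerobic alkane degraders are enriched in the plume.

My first thought is that the primers miss variants, making these numbers conservative. But a broad mixture can also copy unrelated genes, and SYBR adds those to the total. Products of similar length would sit in that same band, and a crowd of rare sequences could hide beneath the Sanger trace. I do not yet know what was counted.

Above all, I need a background and a look inside the product. I will confirm that the upgradient wells are uncontaminated and assay them identically. Anything near their level will not count as enrichment. Then I will deep-sequence products from high, low, and upgradient wells, ordering all six primers with adapters and mixing them in the original ratios.

Once the reads are merged and quality-filtered, I will cluster them at roughly 97% identity. I must search a general nucleotide database, since an assA-only collection could not name the intruders. My starting screen will be 70% identity and coverage against known assA. I will also read the annotations and check candidates in a tree of verified references, rooted with pyruvate formate lyase.

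Each cluster then becomes target, off-target, or unresolved. Clusters differ in abundance, so I need read counts: f = target reads / all quality-filtered reads. I will calculate this per well, with and without unresolved reads in the numerator, and multiply apparent copies by both values. Cleanup and reamplification distort proportions, so this only tests how sensitive my conclusion is. A low f, or a plume that no longer exceeds background, means designing new primers from confirmed depot sequences and measuring again.

Until then, I will label the column as apparent copies, possibly inflated by non-specific amplification. Extraction losses and missed variants prevent me from calling it a ceiling. I will also request alkylsuccinate measurements, because genes show only capacity. The two may disagree, and absence of either would not exclude degradation.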